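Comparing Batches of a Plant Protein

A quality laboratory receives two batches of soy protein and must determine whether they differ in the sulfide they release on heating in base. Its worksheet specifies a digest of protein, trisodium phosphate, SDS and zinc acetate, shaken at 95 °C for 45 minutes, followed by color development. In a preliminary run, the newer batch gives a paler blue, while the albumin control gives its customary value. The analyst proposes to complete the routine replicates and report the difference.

A weak color can be an artifact when a hot alkaline digest contains ascorbate, which markedly cuts the yield in NaOH at 80 °C. This worksheet calls for alkali, detergent and zinc alone. That source of loss is therefore absent, and since release requires no reductant, nothing is missing. The analyst should proceed as proposed.

1. Dispense replicate 50 µL portions containing about 0.5 mg protein. Prepare blanks, sulfide standards, an albumin control and albumin-spiked samples alongside them.
2. To each tube add 100 µL of 0.4 M trisodium phosphate, 50 µL of 0.5 M SDS and 15 µL of 10% zinc acetate.
3. Close the tubes and shake for 45 minutes at 95 °C.
4. Collect the precipitate at 8,000 g for 2.5 minutes, and rinse it three times in phosphate-buffered saline.
5. Resuspend it in 200 µL water. Add 50 µL of 4 M HCl containing 70 mM N,N-dimethyl-p-phenylenediamine and 40 mM ferric chloride, and allow 30 minutes for methylene blue to form.
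6. For a lower background, add 50 mg NaCl, 500 µL acetonitrile and 21 µL of 5 M NaOH. Dry the upper layer and take it up in 25 mM HCl, treating all tubes alike.
7. Measure absorbance at 663 nm, subtract the blank and obtain nanomoles from the standard curve. Division by milligrams of protein gives µmol/g.

The albumin control should fall near 270 µmol/g, and spike recovery should be similar in both batches. If these checks hold and the gap exceeds the replicate scatter, the plain reading is correct: the newer batch contains less alkali-labile sulfur per gram of protein. The report should use that term, because ordinary disulfides also yield sulfide in hot base. Polysulfide content itself would have to be established separately, for example by mass spectrometry.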